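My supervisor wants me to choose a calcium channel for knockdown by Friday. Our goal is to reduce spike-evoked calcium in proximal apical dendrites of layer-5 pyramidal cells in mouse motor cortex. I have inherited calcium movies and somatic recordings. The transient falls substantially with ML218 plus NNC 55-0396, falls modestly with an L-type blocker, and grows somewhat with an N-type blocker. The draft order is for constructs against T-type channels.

That order treats the biggest drop as the biggest source, which requires selective drugs and an unchanged dendritic spike. Our somatic traces cannot establish either. The T-type mixture can cut spike height here, leaving other calcium channels less activated. If that action is off-target, a knockdown won't reproduce it.

I can't dismiss N-type channels either. They switch on BK potassium channels, so blocking them can prolong the spike and let in more calcium than the block removes.

Before choosing, I need three things.

1. I need voltage imaging where we measured calcium, at 20 kHz in roughly 8–10 cells per drug, to compare spike height and peak-aligned shape.
2. I need the N-type test repeated after 1 μM iberiotoxin. A positive value of 1 − both/iberiotoxin would support a masked contribution, although for a widened spike.
3. I need a structurally unrelated T-type blocker if the mixture reduces spike height.

Other groups' findings are inconsistent, so our own cells must settle this. On Friday I'll recommend holding the order, because we cannot yet rank the targets.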